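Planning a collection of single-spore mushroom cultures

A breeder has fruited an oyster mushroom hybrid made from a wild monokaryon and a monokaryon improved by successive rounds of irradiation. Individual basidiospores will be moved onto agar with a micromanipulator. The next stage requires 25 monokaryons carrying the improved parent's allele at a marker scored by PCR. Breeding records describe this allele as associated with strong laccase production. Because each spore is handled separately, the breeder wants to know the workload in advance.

Begin by measuring the allele's frequency among unselected, viable offspring of the hybrid itself. Genotype a pilot of 50–100 established monokaryons, regardless of vigor or enzyme output, and call the carrier fraction p. Existing counts will serve only if they come from unselected progeny of the same parents.

This step is needed whenever a parent has a history of mutagenesis or known rearrangements. Meiosis distributes two alleles equally, but spores with unbalanced chromosomes or harmful mutations may never become cultures. Alleles linked to those defects become scarce, and impartial handling cannot restore them. The laccase association is no substitute for a count, since enrichment among strong producers is compatible with low abundance overall.

Next, convert the frequency into a sample size. Obtaining k carriers takes k/p viable cultures on average, but a batch of that size falls short nearly half the time. For approximately 95% assurance, use the smallest n that satisfies

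np − 1.645√(np(1−p)) ≥ k − 0.5.

Repeat the calculation with the lower confidence limit of p for a cautious figure, and divide by the proportion of transferred spores that establish.

As an exercise, take p = 0.35 with a lower limit of 0.26. The 25 carriers require about 72 cultures on average, 92 for assurance, and 126 cautiously. At 70% establishment, the cautious plan means moving 180 spores. When a pilot is impracticable, adopt a pessimistic fraction and preserve spare spores.

During isolation, space the spores well apart, allow for late germination, and keep every culture that grows. Afterward, genotype alongside both parental controls and check the observed fraction, with its binomial interval, against the value assumed.

Distortion is specific to the parental pair, so a figure from another cross should not be borrowed, and a skew alone does not prove its cause. Equal segregation remains a reasonable default for wild parents with matching karyotypes.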